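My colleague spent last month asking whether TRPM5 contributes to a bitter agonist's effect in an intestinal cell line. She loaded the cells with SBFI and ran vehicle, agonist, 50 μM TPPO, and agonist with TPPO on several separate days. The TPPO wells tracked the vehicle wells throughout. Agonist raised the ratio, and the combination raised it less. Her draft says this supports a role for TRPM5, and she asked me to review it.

Her reading is sound. Blockers mislead in this assay when they move the signal themselves, as 500 μM TPPO does in HGT-1 cells, where it rivals caffeine and conceals TRPM5's contribution. Knockdown must then take over as the main test. Here, TPPO by itself matches vehicle, so no baseline shift is distorting the comparison. She should calculate inhibition in the ordinary way, as 1 − (combination − TPPO)/(agonist − vehicle), report its variation between days, and keep her sentence as written.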